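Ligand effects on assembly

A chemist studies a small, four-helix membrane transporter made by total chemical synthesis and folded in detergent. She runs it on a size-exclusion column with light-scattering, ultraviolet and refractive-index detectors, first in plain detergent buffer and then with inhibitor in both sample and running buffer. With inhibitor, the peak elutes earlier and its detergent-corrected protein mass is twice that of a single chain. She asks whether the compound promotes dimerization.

Attributing the extra mass to an unidentified partner would miss the straightforward answer. That concern belongs to transporters extracted from cells, where adding a drug can favor capture of a host complex. If purification then continues without drug, the larger particle may even have an empty binding site. Such preparations call for a host proteome search and a fresh dose after purification.

This protein was made synthetically and has never encountered a lysate, so there are no host proteins to capture. The inhibitor is also present throughout the measurement. The usual interpretation therefore stands: the compound promotes dimerization under these conditions.

The chemist should divide the corrected protein mass by the calculated mass of one chain and report the ratio of two. Because the calculation separates protein from detergent, a larger micelle does not explain it.

Laboratories see mixed behavior with different transporters in detergent, so the ordinary checks still apply. She should confirm that mass is steady across the peak, account for any ultraviolet absorbance by the inhibitor, and repeat at another protein concentration.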